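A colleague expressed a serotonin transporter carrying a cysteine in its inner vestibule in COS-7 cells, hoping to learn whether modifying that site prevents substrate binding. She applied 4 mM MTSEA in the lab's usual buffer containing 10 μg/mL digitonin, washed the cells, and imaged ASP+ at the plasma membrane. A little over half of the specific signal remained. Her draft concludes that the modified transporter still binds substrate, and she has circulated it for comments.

The usual approach is to add a large excess of MTSEA and assume that every cysteine has reacted, but excess in the bath does not ensure access to the cytoplasmic face. Despite its reputation for crossing membranes, MTSEA can leave many transporters unmodified when permeabilization is incomplete. Her remaining signal could come entirely from them.

Before keeping the conclusion, she should test digitonin at 0, 10, 15, 25 and 35 μg/mL, each with five-minute exposures to MTSEA from 1 μM to 5 mM. After washing, she should image 10 μM ASP+, exclude intracellular fluorescence, and subtract the signal left with 10 μM fluoxetine. Every curve needs a reagent-free reference with matching digitonin.

The right dose is the lowest that maximizes inhibition while sparing binding. With detergent alone, she should look for APP+ accumulation to nearly vanish while most ASP+ signal persists at the membrane. The parent construct should react much more slowly at that dose.

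If inhibition approaches completion, her conclusion reverses. If it settles at a partial value as both detergent and reagent rise, the draft has support.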